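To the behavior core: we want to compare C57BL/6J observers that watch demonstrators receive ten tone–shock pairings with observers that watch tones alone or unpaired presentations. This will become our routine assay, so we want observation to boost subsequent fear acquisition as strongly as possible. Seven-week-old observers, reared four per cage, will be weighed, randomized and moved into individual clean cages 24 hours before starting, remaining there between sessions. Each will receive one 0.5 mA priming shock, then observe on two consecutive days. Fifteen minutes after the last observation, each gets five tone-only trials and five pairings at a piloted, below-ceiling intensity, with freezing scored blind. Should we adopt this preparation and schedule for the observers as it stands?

The effect you want is a tone–danger association that forms during observation and survives until the observer's own conditioning, so the plan should be judged by where that association could be lost.

The priming shock should make the demonstrator's distress more meaningful. It may also sensitize the observers, but every group receives it without being taught to fear the tone. Tone-only observers may develop latent inhibition, exaggerating the apparent boost, but the unpaired group helps by matching exposure to both tones and distress. Piloted intensity and blind scoring address ceiling effects and bias.

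Housing could affect how much is learned. These mice are socially reared, so the developmental effects of prolonged isolation do not apply. A few days alone may heighten interest in the demonstrator and will prevent cagemates from calming or alarming one another. However, separation is also a stressor that could raise control freezing. Its net effect is uncertain, which matters when the aim is the largest possible difference.

Next, the association must be available at testing. The first day's learning has had a night to consolidate, and the second day's is only fifteen minutes old, so forgetting is unlikely to cost much. Lingering arousal should be broadly shared with the unpaired group.

The observer then hears five tones with no consequence. These trials measure vicarious fear, but they are also extinction trials, delivered immediately before the acquisition you want to enhance. They should affect the groups unequally. Controls have already heard the tone repeatedly without its predicting shock, so five more teach them little. Paired observers receive their first evidence that the tone is harmless, set against a secondhand and probably modest memory. Five trials may remove only part of their advantage, but the expected effect runs against your aim. The block is also largely dispensable, because freezing during the first conditioning tone, before its shock, already measures what observation taught.

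I would therefore adopt the schedule with the five tone-only trials removed, starting the pairings fifteen minutes after observation and scoring the first tone separately. As one precaution before making it routine, keep half of the first cohort with familiar cagemates in the same condition, and retain individual housing only if its paired-versus-control difference is at least as large.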